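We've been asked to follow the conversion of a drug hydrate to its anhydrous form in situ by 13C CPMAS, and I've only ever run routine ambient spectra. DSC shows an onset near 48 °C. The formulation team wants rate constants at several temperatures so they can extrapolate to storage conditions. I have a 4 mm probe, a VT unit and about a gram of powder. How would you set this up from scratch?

I'd run isothermal series on fresh packings, but settle first how the water will escape. A sealed rotor can stall dehydration, and the rates depend on humidity as well as temperature.

1. Record both pure forms, choose resolved peaks and measure their proton T1 values. Start with a 2 ms contact time and a recycle delay of 1.3 times the longer T1, then calibrate with a weighed 50:50 mixture under those conditions.
2. Use vented caps, dry gas and about 50 mg per run, packed identically without grinding.
3. Spin at about 8 kHz and calibrate with lead nitrate at the same speed and flows, because friction adds several degrees.
4. Try 40 °C first, since dehydration can run well below the DSC onset. Then choose four or five temperatures giving half-lives of roughly one to ten hours, and duplicate one.
5. Tune and set up cold, step to temperature, and collect 5 to 15 minute blocks. Weigh the rotor before and after to confirm water loss.
6. Fit all the conversion curves with one model, such as Avrami, watching for intermediate or amorphous signals.

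For the storage prediction, add isothermal vapour sorption runs at controlled humidity, which are also better if conversion takes only minutes. Above its critical humidity the hydrate is stable, so an Arrhenius extrapolation from dry gas could predict a conversion that never happens.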